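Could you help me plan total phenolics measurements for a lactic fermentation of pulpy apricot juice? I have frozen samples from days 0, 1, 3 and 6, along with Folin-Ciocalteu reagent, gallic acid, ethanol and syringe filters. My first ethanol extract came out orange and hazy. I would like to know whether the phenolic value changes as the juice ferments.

Develop the colour in the hazy extract and filter only just before reading. Solids scatter light, but they can also hold reactive material, even after sonication in ethanol. Removing them beforehand can cost roughly a fifth to a third of the Folin value, and a hard spin is no remedy. The loss may shift during fermentation, distorting your trend and ruling out a fixed correction.

1. Sonicate one volume of mixed juice with four volumes of ethanol for 30 minutes.
2. Resuspend the extract whenever you dilute or pipette it.
3. Run the full Folin reaction on the cloudy aliquot. Stagger the starts so that slow filtration does not create unequal reaction times.
4. Pass each reacted mixture through 0.22 μm Nylon 66 and read promptly at 760 nm. Handle standards and reagent blanks identically.
5. Calculate gallic acid equivalents as dilution factor × (blank-corrected absorbance − intercept) / slope, counting the extraction in the dilution factor.

The evidence for this order is narrow, so verify it in apricot. Split extracts, including days 0 and 6, and clarify one portion before reaction and the other afterwards. The percentage shortfall is 100 × (1 − result clarified before / result clarified after). If it is negligible throughout, you can clarify first.

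Also compare filtered and unfiltered reacted standards to see whether the membrane binds colour, run a filtered sample blank without colour reagent, and confirm that two dilutions agree. When you report the trend, remember that Folin responds to ascorbate and other reductants, so a rise need not be entirely phenolic.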